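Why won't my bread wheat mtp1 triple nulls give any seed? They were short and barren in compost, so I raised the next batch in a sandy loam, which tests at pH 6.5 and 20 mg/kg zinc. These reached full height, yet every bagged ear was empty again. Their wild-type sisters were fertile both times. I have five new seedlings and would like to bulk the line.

Your loam probably still supplies too much zinc. These nulls overload their flowers with it, which sterilizes both sexes in compost, and height recovers before fertility does.

Wash the new seedlings' roots bare and move them to sand and perlite, mixed equally by volume. Until harvest, water three times weekly with a full nutrient solution whose zinc sulfate is cut to 0.005 µM. Expect seed set to return. The fix rests on few plants, so grow some sisters the same way to verify it.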